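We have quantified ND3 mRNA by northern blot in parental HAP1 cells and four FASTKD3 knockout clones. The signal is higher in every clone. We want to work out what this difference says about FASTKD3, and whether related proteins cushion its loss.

Let P be the set of family members the parent expresses. Deleting target T measures:

Effect = signal(P without T) − signal(P).

If T is outside P, expect zero regardless of its function. If a paralog is outside P, the knockout lacks both. HAP1 can lack FASTKD2, though laboratories disagree, so P cannot be assumed.

Therefore, determine P in your own stock by RT-PCR and immunoblot against an expressing line, such as 143B for FASTKD2. Attributing the effect solely to T also assumes its relatives stay constant, so reblot the clones for rises and falls.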